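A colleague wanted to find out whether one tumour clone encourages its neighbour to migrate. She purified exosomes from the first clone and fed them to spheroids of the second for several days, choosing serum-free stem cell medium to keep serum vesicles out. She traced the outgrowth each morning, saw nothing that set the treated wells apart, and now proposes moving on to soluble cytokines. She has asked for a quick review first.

I would keep exosomes on the table. Omitting serum leaves two sources of stimulation in place: the growth factors in stem cell medium and the exosomes that the recipients make themselves. Together they may leave an extra dose with nothing to do.

The informative experiment reduces the recipients' supply and then replaces it. She should titrate GW4869, trying 10–20 µM, and establish that her dose lowers vesicle output per cell while leaving cells viable to the last day. She then needs vehicle with liposomes (A), vehicle with donor exosomes (B), drug with liposomes (C), and drug with donor exosomes (D), all at equal DMSO. Exosomes from untreated donors go in at 10 µg/mL of protein at plating and every 48 hours, with the drug maintained.

After normalising to starting area, she should look first at D − C. A reproducible rise would show that donor exosomes sustain migration in depleted cells. Slowing without rescue could reflect altered ceramide metabolism and would need a genetic check, such as RAB27A knockdown. Saturation remains a plausible explanation rather than a proven one.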